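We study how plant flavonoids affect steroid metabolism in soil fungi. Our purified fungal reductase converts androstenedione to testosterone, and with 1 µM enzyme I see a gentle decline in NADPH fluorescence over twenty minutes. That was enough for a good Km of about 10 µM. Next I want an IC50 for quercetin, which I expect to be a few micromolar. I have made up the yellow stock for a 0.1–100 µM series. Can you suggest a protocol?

Quercetin absorbs where NADPH is excited, and your slope is shallow even before inhibition. Blanks may therefore fade faster than inhibited reactions, giving negative rates despite your good Km. Recalibrating NADPH at each dose cannot reverse a sign, and your enzyme concentration is already too near the expected IC50 to raise much. Stop the reactions and measure testosterone by GC-MS, since product has essentially no background.

1. Verify that testosterone is the sole product, and run a time course to find the linear period.
2. Set up 200 µL triplicates with 1 µM enzyme, 12 µM NADPH and your quercetin series at pH 7.4. Include solvent-matched controls and enzyme-free blanks containing quercetin.
3. Prewarm for three minutes at your assay temperature, then start with 7 µM androstenedione.
4. Stop each after an identical interval, around 1000 seconds if still linear, with 200 µL cold acetonitrile.
5. Add methyltestosterone as internal standard and pellet the protein. Mix the supernatant with 1 mL buffer and extract with 5 mL tert-butyl methyl ether.
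6. Dry the extract and heat for 30 minutes at 75 °C in 50 µL MSTFA/mercaptoethanol/ammonium iodide (1000:6:4, v/v/w).
7. Use a nonpolar column and confirm that substrate and product separate. Calibrate product/internal-standard area ratios against authentic testosterone with 1/x weighting, quantifying only at a signal-to-noise ratio of at least 10.
8. Check that blanks lack product. Calculate v = [testosterone]/time and express it as a percentage of the uninhibited rate.
9. Fit activity = 100/[1 + ([I]/IC50)^h], with h as the slope factor.

These conditions are adapted from AKR1C3 with indomethacin, and the evidence goes no further than that system. To see whether fluorescence could serve for yours, record it during incubation and compare it with product from those very wells.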